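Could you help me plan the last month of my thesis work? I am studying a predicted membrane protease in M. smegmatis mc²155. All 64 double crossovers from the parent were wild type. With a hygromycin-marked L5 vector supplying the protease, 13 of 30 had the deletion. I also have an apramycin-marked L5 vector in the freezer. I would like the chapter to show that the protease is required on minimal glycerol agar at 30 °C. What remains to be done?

Spend the month trying to evict the complementing copy. Cells without this protease might grow well yet be outcompeted or killed during the sucrose procedure, which would give the same counts.

1. Clone the gene into your apramycin vector. Meanwhile, verify that one deletion isolate has no intact copy outside attB.
2. Give that isolate matched amounts of the new construct and the empty vector in separate transformations.
3. Spread on glycerol agar at 30 °C with apramycin and no hygromycin. Keep the plates well after control colonies appear.
4. Identify hygromycin-sensitive clones, genotype them by PCR and Southern blot, and calculate true exchanges per microgram.

Should both plasmids perform alike, the protease is dispensable there and you finally have a null to characterize and complement. Should only the protease construct exchange, your claim is well supported. An occasional null among plentiful control exchanges calls for sequencing to look for suppressors. Failure of both means you need a regulated knockdown. Leave "essential" out of the chapter title until you know.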